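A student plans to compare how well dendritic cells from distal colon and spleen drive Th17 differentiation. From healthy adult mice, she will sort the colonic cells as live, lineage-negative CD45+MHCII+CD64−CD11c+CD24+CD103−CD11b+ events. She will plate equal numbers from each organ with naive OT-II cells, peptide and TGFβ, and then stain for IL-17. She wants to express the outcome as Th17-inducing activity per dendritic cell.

A quick reading of this assay could understate the activity of colonic dendritic cells (DCs), because some of the cells plated would be macrophages that induce Th17 cells poorly.

**Question 1. How do macrophages survive her gating, and would excluding CD14 solve it?**

An atypical colonic population displays MHCII, CD11c, CD11b and CD24 without CD64, F4/80, CD88 or CX3CR1, so the customary exclusions miss it. It does express CD14, but so does a Th17-inducing DC subset. The two together form about 30% of the usual gate, and both are plentiful distally. A CD14 exclusion would throw out cells with the very activity she hopes to measure. CD26 tells them apart.

**Question 2. How should she prepare the colonic cells?**

She should cut the same distal segment from every animal and stain for CD14 and CD26, keeping CD14 out of the dump. From the live, lineage-negative CD45+MHCII+ population, she rejects cells bearing Ly6C, CD64 or CD88. She narrows to CD11c+CD24+ and then CD103−CD11b+ events, and views CD14 against CD26. Staining controls set the thresholds, while CD103+ DCs anchor the CD14−CD26+ corner and conventional macrophages anchor the CD14+CD26− corner.

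She then collects CD14−CD26+ conventional DCs and CD14+CD26+ colon-specific DCs, ideally apart, and plates each at the same cell number as the splenic DCs. The CD14+CD26− macrophages go in separate comparison wells. To estimate DC yield, she multiplies each mouse's parent count by its own combined CD26+ fraction.

**Question 3. How can she confirm what she sorted?**

Confirmation matters because only one laboratory has described these subsets, at steady state, and their ancestry has not been traced. The DCs should have dendrites, phagocytose weakly and elicit IL-17. The macrophages should contain vacuoles and readily engulf apoptotic cells. Testing dependence on IRF4 or CCR2 would settle nothing, as both CD14+ populations need both.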